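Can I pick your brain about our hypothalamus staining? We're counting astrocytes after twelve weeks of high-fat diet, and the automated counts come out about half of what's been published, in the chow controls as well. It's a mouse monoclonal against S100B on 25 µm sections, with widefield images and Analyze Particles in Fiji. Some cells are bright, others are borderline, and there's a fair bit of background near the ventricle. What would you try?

My best bet is that the threshold is dropping your dim cells, since one cutoff rarely copes with uneven background. To check, hand count three or four blinded fields per diet and overlay the Analyze Particles outlines. If your counts approach the published ones, fix the analysis. If they're also low, look at the staining and sampling.

For the analysis, try Subtract Background with a radius of about 20 to 25 µm (converted to pixels), a Gaussian blur of 1 to 2 pixels, then Auto Local Threshold with Phansalkar on an 8-bit copy. Add Watershed, start with a minimum size of 15 to 20 µm², and leave circularity unrestricted. Require a DAPI nucleus in each cell, and take short z-stacks so that out-of-focus cells aren't lost.

Next I'd suspect your anti-mouse secondary is binding endogenous IgG, which is abundant around the median eminence and arcuate. A section with no primary will show this. Block with unconjugated anti-mouse Fab at about 20 to 40 µg/mL for an hour or two, or use a secondary specific to your antibody's IgG subclass. Include both diets in that control, because high-fat feeding can increase IgG there. Ependymal cells and tanycytes also express S100B, so exclude the ventricular lining consistently.

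If cells are bright at the surfaces but faint in the middle of the section, penetration is the problem. Stain free-floating with 0.3% Triton and leave the primary on for 48 hours at 4°C. Also check that the papers used the same marker, thickness and bregma levels, since a thickness difference alone could explain much of a twofold gap.

If it's still borderline, switch to rabbit anti-SOX9, whose nuclear signal is much easier to segment, again excluding the lining. S100B can miss astrocytes in some regions, such as the lateral corpus callosum. That may not apply in the hypothalamus, but if hand counts stay low, co-stain a spare section per diet with GFAP or ALDH1L1 and look for astrocytes lacking S100B. Whichever marker you use, validate against hand counts in both groups before locking the settings, because a diet-related change in brightness can masquerade as a change in cell number.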